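At about 1300 °C, inside a small graphite furnace, gallium and fluorine form a molecule whose light absorption tells you how much fluorine is present. Go hotter and the measurement gets worse. Calcium drags the reading down, probably by seizing fluorine, and phosphate adds a false signal. Once a process has enough drive, any extra may feed its competitors.

Now take that thought into the anaerobic chamber.

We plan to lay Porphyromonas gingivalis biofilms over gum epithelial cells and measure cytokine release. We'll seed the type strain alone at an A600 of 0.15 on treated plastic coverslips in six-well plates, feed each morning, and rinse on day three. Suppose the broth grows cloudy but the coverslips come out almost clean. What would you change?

Notice that we have picked one fairly forceful setting, so we can't tell which side of the optimum we're on. Seeding density is our temperature dial, and biomass that survives rinsing is our useful signal. Turn the dial up, and you might transfer bare plastic and decide that gum cells ignore this organism.

The furnace can't tell us why a biofilm would fail, and in fact no one knows. But there is limited, qualitative evidence that P. gingivalis attaches less well as the inoculum rises, and can fail completely. So go down first. Seed at 0.01, which establishes in 72 hours even when you replace three-quarters of the medium daily. Run 0.003 and 0.03 beside it and your original density, rinse gently, and keep whichever holds the most crystal violet after subtracting a medium-only coverslip.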